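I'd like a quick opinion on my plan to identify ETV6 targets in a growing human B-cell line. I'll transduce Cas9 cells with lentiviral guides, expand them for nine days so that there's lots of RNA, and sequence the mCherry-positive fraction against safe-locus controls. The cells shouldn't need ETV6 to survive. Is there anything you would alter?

Yes, take your main sample four days after transduction. By nine days, the changes you want could have come and gone. Mouse Hoxb8-FL pools given Gata3 guides show their signature between days 3 and 5, then lose it by day 7. How general that is remains unsettled, with different labs seeing different things, so grow the leftover cells to day 9 and compare the responses, each against controls sorted that day. Make day 4 your standard, and switch only if the ETV6 response is fully preserved at the later harvest.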